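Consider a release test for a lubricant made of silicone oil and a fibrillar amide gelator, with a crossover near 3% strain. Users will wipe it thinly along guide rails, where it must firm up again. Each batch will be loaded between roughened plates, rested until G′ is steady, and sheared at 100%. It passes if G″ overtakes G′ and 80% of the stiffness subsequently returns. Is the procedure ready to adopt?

A baseline still drifting after loading would be the familiar worry, but the rest period takes care of it. Notice instead that a threshold is being used to certify the extent of damage. A threshold shows that a change has begun, and a material can pass it with most of its structure still in place.

In this procedure the threshold is the crossing of the moduli. At 100% strain, plenty of fibres probably survive to rejoin one another, whereas wiping imposes much larger strains. The test is therefore liable to pass batches that will drip from the rails.

The procedure needs a severe stage, because a fibrillar gel can flow and heal almost fully at 100% while hardly recovering from several hundred percent. Test one fresh portion at 100% and another at 700%, using three or four cycles of 10 minutes under strain and 50 minutes at the same linear probe strain. Inspect the edge for ejected material, which can mimic poor healing. Record both recoveries as percentages of the starting G′, and base the release limit mainly on the severe one.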